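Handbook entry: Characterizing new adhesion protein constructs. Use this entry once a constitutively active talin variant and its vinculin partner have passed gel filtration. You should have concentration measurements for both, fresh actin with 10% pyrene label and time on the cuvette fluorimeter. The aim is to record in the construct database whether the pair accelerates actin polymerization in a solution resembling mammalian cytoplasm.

The customary shortcut is to add KCl to room-temperature buffer, which can get a good construct recorded as inactive. Salt weakens electrostatic contacts, while the warmth and lower pH that favor assembly are left out.

1. Set 37 °C, pH 7.0 and 100 mM KCl together, because nucleation lost to salt alone can be strong under this combination. Include 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT.
2. Titrate the buffer warm, preferably using MOPS, because Tris drifts considerably with temperature. Probe the cuvette itself.
3. Try 2 µM actin alone, and dilute it if faster spontaneous assembly hides the lag.
4. Run each protein and the pair, dividing maximum slopes by the matched actin-only slope to isolate stimulation.
5. Repeat at 20 °C, pH 7.8 and 25 mM KCl to verify the complex. Two negatives suggest faulty or incompletely activated protein.
6. Confirm positives by TIRF filament counts, since fluorescence reports only total polymer, and retest with profilin, which strongly suppresses this nucleation.

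Enter all three conditions in the database. Activity above 100 mM KCl is unestablished and requires its own titration.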